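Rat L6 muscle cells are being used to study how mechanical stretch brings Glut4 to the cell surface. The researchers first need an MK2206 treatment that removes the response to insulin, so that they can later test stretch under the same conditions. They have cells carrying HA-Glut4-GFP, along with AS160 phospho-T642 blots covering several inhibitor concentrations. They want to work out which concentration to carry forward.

Most people would first pick the concentration that erases the phospho-AS160 band. To see what this assumes, let P be the fraction of phosphorylation remaining and F the fraction of translocation remaining. A blank band is necessary only if F cannot reach zero before P does.

Yet the blot reports one site on one substrate, whereas translocation depends on many events. In adipocytes, F can be essentially zero while P remains substantial. A threshold, other sites or other substrates might explain this, and the mechanism is unresolved. Driving P to zero then overdoses the cells. Even a correction of the form F = kP fails, since any positive k predicts function wherever a band persists.

F must therefore be measured directly.

1. In unpermeabilized cells, HA staining scales with surface reporter and GFP scales with total reporter. Their background-corrected ratio is thus R = cS, where S is the surface fraction and c is constant for fixed staining and imaging conditions.
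2. Subtracting the matching baseline isolates insulin's effect, and dividing by the vehicle response cancels c. This gives F = [R(insulin, drug) − R(drug)] / [R(insulin, vehicle) − R(vehicle)].
3. To obtain these terms, starve for two hours, apply vehicle or half-log doses from 0.01 to 10 µM for 60 minutes, and incubate with or without insulin for 30 minutes. Use the insulin concentration planned for the project. Image about 50 cells per condition in three or more experiments.
4. Choose the smallest dose that brings F within a predetermined tolerance, such as 0.05–0.10.
5. A low F does not identify the drug's target, so test resistant Akt2-W80A, keeping it and the reporter near native levels. It should restore the insulin dose-response under drug and leave it unaltered otherwise. Above 1 µM, its resistance is uncertain.

The expectation that 1 µM suffices comes from one mouse adipocyte line at 1 nM insulin, and findings elsewhere are mixed. Plot F against P to check how L6 cells behave.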